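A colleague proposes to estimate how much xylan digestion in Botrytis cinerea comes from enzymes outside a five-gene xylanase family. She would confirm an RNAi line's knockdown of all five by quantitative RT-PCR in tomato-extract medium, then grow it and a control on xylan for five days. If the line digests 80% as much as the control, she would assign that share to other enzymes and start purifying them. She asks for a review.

The subtraction assumes that the five enzymes are absent on xylan. In Botrytis grown on xylan, however, two of five xylanase targets silenced in tomato extract stay near wild-type expression. Her supposed 80% could therefore include the very enzymes she means to exclude.

She should grow the line and an empty-vector control in both media, in biological triplicate, sampling xylan cultures on day five. This covers both medium and age, whose separate contributions remain unclear. Each target needs primers outside the construct. Its quantification cycle minus the mean for stable references gives ΔCq, and subtracting the matched control's ΔCq gives ΔΔCq. At efficiencies near 100%, she can report 2^(−ΔΔCq) gene by gene.

If a target escapes, another fragment or a deletion is the first thing to try, followed by remeasuring all five. Even successful knockdown is not removal, since this fungus can keep more than half its xylanase activity with every target reduced, so she should assay activity too.

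She should withhold the 80% attribution and postpone purification until the xylan measurements are in.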